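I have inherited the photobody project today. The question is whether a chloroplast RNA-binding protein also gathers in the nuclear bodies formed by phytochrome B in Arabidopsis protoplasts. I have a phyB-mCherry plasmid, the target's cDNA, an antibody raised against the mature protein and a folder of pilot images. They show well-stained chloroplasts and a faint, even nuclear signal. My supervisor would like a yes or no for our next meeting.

I may end up reporting an absence, so I need to know what this antibody would show if the protein were there. The chloroplasts cannot tell me. Even staining in the nucleoplasm leaves open that the antibody cannot enter a photobody, or that its epitopes are covered inside one.

My first thought is to stain for mCherry. But that would only show that an antibody can get in, and it could work perfectly while my target stayed hidden. I need photobodies that visibly contain the target itself.

1. I will fuse GFP to the mature protein, preserving the epitopes and omitting the transit peptide. This matters because a fusion imported into chloroplasts gives me nothing to test in the nucleus.
2. In my first run, I will express it alone and with phyB-mCherry, beside the experimental samples and usual controls.
3. These will share the same fixation, permeabilisation, anti-target antibody and far-red secondary. Chlorophyll also emits in the far-red, so I will measure away from chloroplasts.
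4. I will outline bodies using GFP and calculate (body − background)/(nearby nucleoplasm − background) for GFP and for the antibody.
5. I will check that diffuse fusion stains in those cells, to be sure the construct is recognised. I will include weak expressers and choose separate exposures for the much fainter native protein.

If the antibody follows GFP into photobodies, my negative becomes "no detectable enrichment". If GFP is enriched and the stain stays flat, my answer is "undetermined". I would then change the fixation, permeabilisation or antibody and repeat the control, or tag the native gene, with no guarantee of success. If the fusion avoids photobodies, the antibody remains unvalidated there.

The evidence for such blindness is slim, and I don't know whether it occurs in plants. I must also remember that a truncated, overexpressed fusion entering photobodies demonstrates neither native recruitment nor binding to phyB.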